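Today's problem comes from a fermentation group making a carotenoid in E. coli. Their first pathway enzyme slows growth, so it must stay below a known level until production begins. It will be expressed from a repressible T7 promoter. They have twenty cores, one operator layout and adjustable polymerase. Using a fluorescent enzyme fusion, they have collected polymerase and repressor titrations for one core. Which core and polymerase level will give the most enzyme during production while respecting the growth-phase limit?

Most of us would pick the strongest core, turn up the polymerase and calculate how much repressor brings output down to background. That calculation promises an off state the cells cannot reach. These promoters level off at a leak proportional to drive, x = T/K_A, meaning polymerase level over the core's activation constant. Borrowing the reference core's floor also fails, since cores can differ a hundredfold in drive.

So write G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx. Here β is background, α is maximum activated output and R is repressor level. Notice that δx sits outside the fraction. It ignores repressor and keeps growing after activation saturates. It is an empirical term whose cause is unsettled.

First, calibrate T and R by expressing a reporter from the same cassettes. Measure every assembled promoter without polymerase, since operator junctions can create host promoters. Redesign those or add their activity to β.

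Second, fit α, β, K_A and m to the unrepressed polymerase titration. Let m vary, and expect something near 1.3.

Third, use a repressor titration at fairly strong drive. The transition gives K_R and n, and the plateau gives δ = (floor − β)/x. Make sure repressor is still rising there, because a saturated inducer can imitate a floor. These three parameters stay with this repressor, operator layout and polymerase type.

Fourth, obtain each remaining K_A from unrepressed output at subsaturating polymerase.

Fifth, test a very different core and a second polymerase level at saturating repressor. Floor minus β against x should form one line through the origin. Compare predictions on a log scale. The polymerase check matters because that transfer is less well established.

Now we can choose. If the growth-phase limit is L, drive must stay below (L − β)/δ, however much repressor we supply. Take a combination comfortably under that ceiling, and use the full equation to confirm that the available repressor suffices. If production is then too low, try another operator layout and refit K_R, n and δ.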